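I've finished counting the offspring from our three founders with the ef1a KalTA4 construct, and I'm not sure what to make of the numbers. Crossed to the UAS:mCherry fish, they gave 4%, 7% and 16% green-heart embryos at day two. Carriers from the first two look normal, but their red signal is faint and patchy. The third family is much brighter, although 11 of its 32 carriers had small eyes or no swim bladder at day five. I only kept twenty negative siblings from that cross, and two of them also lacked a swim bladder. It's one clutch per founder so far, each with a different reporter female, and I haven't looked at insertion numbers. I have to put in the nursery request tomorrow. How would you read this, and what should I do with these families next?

I'd request space for all three families and choose between them in the next generation. Transmission of 4 to 16% is normal for mosaic Tol2 founders.

The third family may have driver toxicity from high expression or multiple insertions, since even KalTA4 can be harmful when expressed broadly. But 11 of 32 against 2 of 20 is inconclusive, particularly from one clutch. Faint, patchy red in the others could reflect UAS silencing, insertion position or ef1a itself, which often fades as tissues differentiate. Because each cross had a different mother, you can't yet separate driver effects from reporter quality or egg quality.

Ask for a tank per family and raise up to 20 or 30 healthy carriers each, remembering that healthy fish from the third may carry its weaker insertions. Keep the founders and recross each to the same proven reporter female in turn, and to wild types. Keep all siblings and score eyes and swim bladders before sorting by fluorescence. Defects that follow green hearts in the wild-type cross implicate the driver or its insertion, while improved red signal implicates the original reporter females.

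Later, outcross individual F1s and keep those giving about 50% carriers, which suggests one locus, with even expression and healthy larvae. If brightness always comes with defects, rebuild with an inducible or tissue-specific driver. Gal4's DNA-binding domain may itself be the problem, so I'd use the better tolerated QF-VPR for that rebuild if you can move to QUAS responders.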